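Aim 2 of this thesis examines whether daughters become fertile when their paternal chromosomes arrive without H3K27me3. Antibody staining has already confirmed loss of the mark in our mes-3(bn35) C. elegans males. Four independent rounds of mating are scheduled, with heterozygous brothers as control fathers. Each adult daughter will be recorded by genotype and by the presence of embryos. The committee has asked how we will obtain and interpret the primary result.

Use mes-3/+; fem-2(b245ts) mothers feminized by growth at 24 °C, and mate them and rear their broods at 15 °C. The sterility reportedly depends on both maternal mutations, so substituting fog-2 risks a false negative. Compare sperm types within each offspring genotype, expecting unmarked sperm to sterilize even most heterozygotes. If another design yields fertile daughters, run this cross beside it and examine maternal background and temperature before invoking zygotic MES-3. The requirement rests on limited evidence, so test substitutions singly, and state the mothers' genotype and the temperatures with each finding.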